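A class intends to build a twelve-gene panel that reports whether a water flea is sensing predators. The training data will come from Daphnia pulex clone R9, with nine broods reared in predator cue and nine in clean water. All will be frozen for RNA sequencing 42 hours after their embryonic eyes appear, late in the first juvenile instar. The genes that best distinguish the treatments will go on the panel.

**1. Why could the winning genes make a poor detector?**

R9 broods of this age form two expression groups that differ more than exposed and clean-water broods do, probably because one group trails in the molt cycle. If treatments land unevenly across them, the panel learns to recognize the group.

**2. What should precede gene selection?**

Sequence every brood individually. Plot principal components of the 500 most variable genes, colored by treatment and by kkv and nvd1, two genes that rise before molting. Similar marker levels throughout permit ordinary selection. If the markers divide the treatments completely, try timing molts in spare broods before correcting anything.

**3. What if the markers follow a split that both treatments span?**

Compare treatments inside a group containing replicates of each. Score broods by the first principal component of the markers' variance-stabilized counts, and test `~ score + treatment` against `~ score` by likelihood ratio. This is workable, though its advantage is unproven and it can erase real responses. Report the uncorrected ranking too, and start the panel with genes supported by both.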